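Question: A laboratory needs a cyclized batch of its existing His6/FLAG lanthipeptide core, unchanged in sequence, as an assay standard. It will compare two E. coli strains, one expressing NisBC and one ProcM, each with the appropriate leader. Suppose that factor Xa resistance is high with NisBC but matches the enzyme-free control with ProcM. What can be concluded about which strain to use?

Model answer: A labelled substrate is being offered to different enzymes, and labels can obstruct contacts with one partner while sparing another. Indeed, FLAG can prevent ProcM from cyclizing a reporter that NisBC accepts, probably because of its charge, and HA can relieve the block.

This misleads only when the tagged molecule stands in for something else, such as ProcM substrates generally. Here the tagged core is itself the required product. FLAG may well explain the failure, but success with another tag would yield the wrong standard. The comparison therefore answers the question as it stands: prepare the batch in the NisBC strain.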